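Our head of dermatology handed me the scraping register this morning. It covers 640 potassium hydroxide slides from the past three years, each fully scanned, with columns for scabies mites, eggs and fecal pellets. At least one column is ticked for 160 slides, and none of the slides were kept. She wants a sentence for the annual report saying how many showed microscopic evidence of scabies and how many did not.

The division gives 160/640, or 25%, but those columns leave nowhere to enter a severed leg or a hatched shell. Such remains can be all that a slide contains, and ignoring them may lose as much as a third of positives, however thorough the scan.

I will ask the technicians what they did with mite pieces and broken shells. If they reliably ticked them as mites or eggs, 25% stands. Otherwise, with nothing to reread, I will write: "Mites, eggs or fecal pellets were recorded on 25% of slides, a lower bound on microscopically confirmable scabies. The other 75% had none of these three recorded. Fragments were not recorded separately."

I cannot say that those 480 slides had no microscopic evidence. Nor will I scale up the 160, because the size of the loss is poorly established. To learn it here, I will propose defined columns for mite fragments and eggshell fragments, with reference pictures, and compare next year's positivity with and without them.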